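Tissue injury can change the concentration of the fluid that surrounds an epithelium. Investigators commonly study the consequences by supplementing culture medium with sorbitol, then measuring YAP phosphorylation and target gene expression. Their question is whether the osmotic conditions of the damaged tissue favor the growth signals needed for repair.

Choose the dose from the tissue, because YAP's response reverses with intensity. Added sorbitol in mM should approximate the osmolality rise in mOsm/kg, which is about 100 in mouse colon recovering from dextran sulfate sodium. Twenty minutes at 0.1 M lowers YAP phosphorylation through OXSR1, apparently independently of NLK, and target gene expression increases. Conventional doses of 0.2 M or more raise phosphorylation and so misrepresent this tissue. Since laboratories do not all agree, verify the direction in your cells with a series from 0 to 0.4 M.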